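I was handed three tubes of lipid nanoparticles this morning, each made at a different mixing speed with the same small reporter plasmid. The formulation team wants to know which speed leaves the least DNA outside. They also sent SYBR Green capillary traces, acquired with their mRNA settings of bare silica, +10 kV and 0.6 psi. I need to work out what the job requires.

These traces arise from dye lighting up both loose plasmid and intact particles. Unlike free mRNA, plasmid migrates with the particles under those settings, so reintegrating cannot give me a ranking.

I need fresh runs. I will suppress electroosmotic flow with a neutral coating and switch to −10 kV, keeping 0.6 psi forward. Free DNA should then arrive well ahead of the particles, where I can measure it against matched standards. Support for this covers few formulations, so I will spike in plasmid and check that the early peak grows proportionally.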